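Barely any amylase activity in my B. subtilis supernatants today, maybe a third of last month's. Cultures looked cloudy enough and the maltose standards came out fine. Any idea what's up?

My best bet is that the cultures were at an earlier stage when you harvested. B. subtilis makes most of its amylase as it enters stationary phase and afterwards, and cultures look cloudy well before that. Measure the OD600 if you have any left, and compare activity per OD and harvest time with last month's.

Next I'd suspect the medium, especially a new batch or added glucose, which represses amyE. The other candidate is the enzyme reaction, since maltose standards only check the detection step. Different starch, the wrong buffer pH or a cool water bath would all go unnoticed.

The quickest check is to run today's supernatant beside a frozen good sample or commercial amylase of known activity, using fresh, fully dissolved starch and checked buffer and temperature. If today's sample recovers, or both read low, it was the assay. If only today's stays low, it's the culture.

In that case, start from a fresh streak of the frozen stock, use last month's recipe with flasks no more than a fifth full, and sample at about 8, 24 and 48 hours. Include a time zero blank for each supernatant to correct for sugars in the medium. Patch a few colonies onto starch agar too, as small or missing halos with iodine would suggest a contaminant or the wrong strain.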